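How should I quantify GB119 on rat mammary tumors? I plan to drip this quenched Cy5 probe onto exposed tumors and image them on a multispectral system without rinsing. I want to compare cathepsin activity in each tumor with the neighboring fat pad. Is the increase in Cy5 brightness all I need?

Best answer: Activated GB119 on mouse tumor is spectrally shifted from intact probe, so brightness alone may blend two signals. That rests on one unquantified example, and rats need their own check.

Record an intact reference from a tube and freshly treated skin, and an activated reference from tumor at peak signal. Subtract autofluorescence from both. Unmix them alongside tissue and stage, and quantify only activated probe. Confirm that a 100-fold excess of the inhibitor GB111-NH2 suppresses another tumor site.

Then refit without the intact component. If little changes, use one baseline-subtracted dye spectrum. Otherwise keep both, retaining the inhibitor control either way.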